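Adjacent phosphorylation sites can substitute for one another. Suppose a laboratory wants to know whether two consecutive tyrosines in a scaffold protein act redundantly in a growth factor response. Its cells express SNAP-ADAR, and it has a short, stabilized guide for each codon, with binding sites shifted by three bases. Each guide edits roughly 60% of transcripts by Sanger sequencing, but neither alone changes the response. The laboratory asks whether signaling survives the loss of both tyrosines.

The answer depends on producing enough doubly altered protein, and the first route to try is co-transfection of the existing guides. Their overlap seems to demand staggering or a dual-site guide, yet such guides apparently leave after editing and need not obstruct each other.

Combine them in one mix at their validated doses, repeat at 48 hours, and add growth factor at about 72 hours, adjusting for the scaffold's turnover. Since experience with overlapping pairs is limited, also test each guide with a non-overlapping, enzyme-recruiting partner at equal total dose. Block residual guides with complementary DNA before reverse transcription and measure G/(A+G). Titrate the dose if every partner lowers editing, and reserve staggering or redesign for a loss unique to the overlapping pair.

Before interpreting the response, consider how many transcripts carry both edits. Yields p and q allow anything from max(0, p+q−1) to min(p, q). Two yields of 60% thus allow 20% to 60%, with 36% expected under independence. Continued signaling could come from molecules that retain a tyrosine, so sequence individual amplicons before drawing conclusions about redundancy.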